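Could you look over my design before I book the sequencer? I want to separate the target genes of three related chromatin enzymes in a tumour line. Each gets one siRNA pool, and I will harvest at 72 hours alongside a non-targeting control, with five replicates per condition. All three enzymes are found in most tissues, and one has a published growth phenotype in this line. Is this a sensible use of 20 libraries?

It is, provided your cells make all three, and neither tissue distribution nor a published phenotype establishes that. NSD1 has both credentials in HepG2, yet its transcript there reaches only around a hundredth of TBP at best. An siRNA with no target still disturbs other genes, so an empty arm can produce a convincing list. I would work in this order.

First, find two control RNA-seq datasets for your line. For each enzyme and TBP, calculate 1,000,000 × gene value ÷ protein-coding total. Flag enzymes below roughly 1.

Second, and most importantly, test the stock you will transfect. Use RT-qPCR and western blotting with an expressing line alongside. Read the raw Ct values against a control lacking reverse transcriptase, because percentage knockdown means little near background. Scarce RNA does not rule out protein, so a band of the right size that the siRNA removes earns the enzyme its place.

Third, allocate the libraries. Drop any undetectable enzyme and spend its share on independent siRNAs against the others. Confirm depletion before submitting samples.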